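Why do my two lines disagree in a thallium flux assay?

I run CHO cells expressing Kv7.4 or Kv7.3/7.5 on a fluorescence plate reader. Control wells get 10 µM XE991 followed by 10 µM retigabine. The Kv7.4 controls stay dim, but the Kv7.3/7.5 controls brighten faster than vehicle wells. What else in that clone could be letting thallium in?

Best answer: It may well be Kv7.3/7.5 itself. Your dose silences most Kv7.4, leaving little to rescue, but spares around half the heteromer's activity. Retigabine can push that remainder above vehicle.

Titrate XE991 in each line, with and without retigabine, subtracting parental-cell flux. Multiply the fraction remaining at 10 µM by retigabine's fold stimulation. Anything approaching or exceeding one makes rescue plausible. Go hunting for another pathway if the response survives essentially full inhibition. Experience with this is mixed across groups, and flux is indirect, so check by patching your clone.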